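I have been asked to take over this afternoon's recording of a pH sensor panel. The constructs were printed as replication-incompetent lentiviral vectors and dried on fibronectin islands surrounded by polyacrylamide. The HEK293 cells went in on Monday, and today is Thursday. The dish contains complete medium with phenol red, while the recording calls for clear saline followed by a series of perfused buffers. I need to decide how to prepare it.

Could changing the liquid mix up the constructs? That concern applies at seeding, when rinsing may move freshly printed vector or barely attached cells onto neighbouring islands. These cells have been growing for three days, so the array is established and tolerates both medium exchange and perfusion. Keeping the old medium would only add background fluorescence. I will remove it, wash gently with warm saline as I normally would, and connect the perfusion line. Then I will record a baseline and run the buffer series as planned.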